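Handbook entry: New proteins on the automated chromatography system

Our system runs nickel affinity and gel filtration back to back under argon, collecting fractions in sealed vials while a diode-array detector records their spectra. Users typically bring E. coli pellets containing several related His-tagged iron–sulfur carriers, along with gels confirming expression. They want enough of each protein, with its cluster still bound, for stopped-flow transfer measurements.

1. Purify half of each pellet under argon and half in air, using identical buffers. Mouse ISCA1, unlike ISCA2, can precipitate anaerobically yet stay loaded in air. Results vary between labs, so test yours.
2. Compare spectra first, because air can change a cluster's type or site without removing it. If they differ, default to argon.
3. If they match, choose whichever recovers more soluble, loaded protein.
4. If only air works, you lack a reference, so verify cluster type independently, for example by whole-cell Mössbauer spectroscopy.
5. Measure transfer anaerobically regardless, to protect the acceptor.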